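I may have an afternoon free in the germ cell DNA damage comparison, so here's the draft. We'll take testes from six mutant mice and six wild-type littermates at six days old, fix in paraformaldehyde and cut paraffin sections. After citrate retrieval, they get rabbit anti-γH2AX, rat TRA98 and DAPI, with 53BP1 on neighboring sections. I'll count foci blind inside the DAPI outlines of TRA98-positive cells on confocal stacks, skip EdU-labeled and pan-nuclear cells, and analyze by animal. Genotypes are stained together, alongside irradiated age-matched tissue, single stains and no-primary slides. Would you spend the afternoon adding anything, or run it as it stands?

Apart from damage, what could make mutant germ cells show more γH2AX than those of their littermates? Replication is an obvious candidate, since a genotype with more cells in S phase would have more foci. Excluding EdU-labeled cells addresses that, and excluding pan-nuclear staining removes cells whose signal cannot sensibly be counted, including many dying ones.

Could the genotypes differ in how many cells have reached meiosis? Programmed breaks would overwhelm the comparison in an older testis, but at six days the germ cells are essentially spermatogonia. Any unusually early entrants would tend to be removed by the same two exclusions. The mix of spermatogonial states might still differ and affect background γH2AX, but 53BP1 on neighboring sections already offers a second view of whether an increase reflects break-associated foci.

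The mutant might also have fewer germ cells, leaving proportionally more Sertoli cells in each tubule. That would distort a whole-section measurement, but it has little hold on counts made within individual TRA98-positive nuclei. Confocal stacks and DAPI outlines keep foci in overlying neighbors from being assigned to the wrong cell.

Might the staining itself differ? Both genotypes are processed together, and irradiated tissue of the same age shows whether foci survive fixation, embedding and retrieval in detectable form. Rabbit and rat primaries avoid the need for an anti-mouse secondary. Any cross-reaction of the anti-rat reagent with tissue immunoglobulin would appear on the no-primary slides, along with autofluorescence, while single stains would expose nuclear TRA98 signal bleeding into the focus channel.

Finally, blind counting keeps the observer's threshold from shifting with genotype, and analysis by animal prevents hundreds of nuclei from posing as independent replicates. Six mice per group could miss a subtle effect, but an afternoon of additional staining would not change that.

Each plausible source of a false difference is already limited by the age chosen or covered by an existing control. I would run it as it stands.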